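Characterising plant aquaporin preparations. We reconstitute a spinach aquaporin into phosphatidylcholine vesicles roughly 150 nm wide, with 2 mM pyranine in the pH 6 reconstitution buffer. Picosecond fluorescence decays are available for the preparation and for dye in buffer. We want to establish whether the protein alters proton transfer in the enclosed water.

1. Prepare matching dye-loaded vesicles without protein. Encapsulation alone can roughly halve pyranine's bulk rate of 9 ns⁻¹, probably through membrane interaction, so comparison with buffer could wrongly implicate the aquaporin.
2. Gel-filter both preparations shortly before use. Otherwise, external dye overwhelms the signal and conceals the slowing.
3. Excite near 400 nm and collect at 440–470 nm, where the protonated form emits.
4. Fit the early decay with the instrument response, starting at 5 ns⁻¹ and allowing 2–12 ns⁻¹. Handle the tail separately because it reflects recombination. The result is an effective rate, since free and membrane-associated dye may both contribute.
5. Compare free dye with unfiltered and filtered protein-free vesicles at identical buffer and pH. Only the filtered sample should be markedly slower. If it is not, check for leaks or incomplete separation.
6. Remeasure the baseline whenever lipid or buffer changes. The expected slowdown rests on little evidence, and binding is inferred, so test it by anisotropy.
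7. Address surface transfer with a lipid-tethered probe, because an unchanged trapped-dye decay cannot exclude interfacial effects.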